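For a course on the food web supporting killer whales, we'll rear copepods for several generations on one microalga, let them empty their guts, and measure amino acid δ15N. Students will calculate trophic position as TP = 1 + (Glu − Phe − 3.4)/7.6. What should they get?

Undigested algae won't skew things, since the guts will be empty. You are borrowing constants, though, and those fail wherever enrichment per feeding step departs from the calibration.

That happens in killer whales, which read about two levels low. In Norwegian animals' skin, proline does better: TP = 1 + (Pro − Phe − 3.1)/4.5. With mixed results between labs and some species misranked, whale researchers must check known diets and compare within one population and tissue, clustering amino acid profiles for small differences because threonine is undependable.

Your animals, however, are algae-fed zooplankton, just the sort of consumer on which the standard equation was established. Use it unchanged. Students should find glutamic acid about 11‰ above phenylalanine, giving a TP close to 2, which is correct for a grazer.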